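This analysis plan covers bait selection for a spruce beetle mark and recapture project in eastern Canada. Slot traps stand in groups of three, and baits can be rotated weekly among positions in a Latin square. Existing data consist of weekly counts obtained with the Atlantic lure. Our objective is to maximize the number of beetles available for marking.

Because an established regional product may misrepresent local pheromones, candidates will follow local emission profiles, even where this excludes the traditional attractant. We will rotate three baits with identical spruce terpenes: MCOL plus seudenol, that mixture plus frontalin, and the Atlantic lure. A Poisson mixed model, checked for overdispersion, will estimate bait effects, allowing for position and week. We anticipate severalfold higher catches from the frontalin-free bait than from the Atlantic lure, although support outside New Brunswick is lacking. Contrasting the first two baits will isolate the effect of omitting frontalin.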